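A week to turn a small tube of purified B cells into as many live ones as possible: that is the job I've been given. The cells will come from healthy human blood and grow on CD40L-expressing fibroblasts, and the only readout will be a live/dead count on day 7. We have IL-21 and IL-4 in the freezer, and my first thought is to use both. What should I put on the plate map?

Each ingredient needs a reason to be there. My reason for IL-4 is that it keeps mouse B cells alive, and that doesn't carry over. In human blood B cells on CD40L feeders with IL-21, IL-4 lowers both viability and yield. I can't compromise on a small dose, since even 1 ng/mL reduces viability. I also need feeders that don't secrete it, because those that do can cut the harvest by more than half.

What do I lose by dropping it? I lose IgE. If I needed that within the first eight days, I would keep IL-4 and use a low-CD40L clone, on which the cells fare better than on a high one. But I've only been asked for cells.

So I'll seed 4,000 feeders per well of a 96-well plate the day before, then add 1,000 B cells with 10 ng/mL IL-21. I'll change half the medium on days 3 and 5, replenishing IL-21, and count on day 7. The IL-4 stays in the freezer.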